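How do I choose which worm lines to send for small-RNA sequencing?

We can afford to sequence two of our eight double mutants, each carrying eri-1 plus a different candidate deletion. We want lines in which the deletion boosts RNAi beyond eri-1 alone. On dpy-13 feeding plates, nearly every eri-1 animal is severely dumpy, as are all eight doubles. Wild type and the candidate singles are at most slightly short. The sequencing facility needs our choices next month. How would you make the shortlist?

First find a slightly weaker food on which eri-1 alone almost stops responding, and look for it between 50% and 100% RNAi culture. Your present scores are at the ceiling, so they cannot support a shortlist.

The search should be narrow because the clone does little in wild type. Even eri-1 may be only just over the threshold for the severe phenotype, and in that position a one-third cut in dose can erase most of the response. A conventional 100%, 50%, 25%, 10% series could make the lines look alike at every dose, leading you to discard real enhancers.

1. Adjust dpy-13 and empty-vector cultures to equal density. Combine them so that dpy-13 makes up 100%, 85%, 75%, 67% and 50% of the total volume.

2. Feed these to eri-1, plus a double if possible, using a fixed definition of severely dumpy.

3. Keep the strongest mixture that leaves about 5–20% of eri-1 animals in that class. Enhancers can only push the number up, so a half-maximal baseline is unnecessary.

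4. Where the response disappears in a single step, test an intermediate or put the doubles on the weaker mixture. Extend below 50% only if eri-1 remains strongly affected there. That could happen, since the evidence for a sharp drop is sparse and comes from another clone.

5. Run each double alongside both of its singles on one batch of plates, with vector-only controls to catch deletions that alter body shape. Use 20°C, as eri-1 is sterile when grown warm. Uniformly low or uniformly high scores mean the dose needs another adjustment.

6. Retest lines that exceed both parents with an unrelated, inherently weak clone, such as myo-2.

Send the two lines with the clearest enhancement on both clones. If you intend to interpret the sequencing in terms of a pathway separate from eri-1, first establish that both alleles in each line are null.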